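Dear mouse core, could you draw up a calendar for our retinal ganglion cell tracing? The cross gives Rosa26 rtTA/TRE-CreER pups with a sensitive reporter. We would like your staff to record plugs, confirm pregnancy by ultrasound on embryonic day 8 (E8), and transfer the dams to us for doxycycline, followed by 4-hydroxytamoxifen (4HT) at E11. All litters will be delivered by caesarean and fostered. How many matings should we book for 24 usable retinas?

People usually ask about difficult births after 4HT, but your caesareans take care of that.

Our concern is that the transfer date keeps an inducible gene off throughout early development. A gene held in reserve that long can lose its capacity to respond, probably by epigenetic silencing. Your Tet-driven CreER would first be summoned at E8, and after about E5 you should expect few or no labeled cells. Any number of matings we quoted could be wasted.

Doxycycline must begin at E2–E4, long before the injection, and increasing 4HT is no substitute. We propose starting all plugged females here at E3, on a trial concentration of 1 mg/mL in water through E12, and scanning them while on treatment. Titrate 4HT in a pilot on that calendar. Even a good regimen leaves about a third of retinas blank; if half prove usable, we will book matings for at least 48 retinas of the right genotype across several litters.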